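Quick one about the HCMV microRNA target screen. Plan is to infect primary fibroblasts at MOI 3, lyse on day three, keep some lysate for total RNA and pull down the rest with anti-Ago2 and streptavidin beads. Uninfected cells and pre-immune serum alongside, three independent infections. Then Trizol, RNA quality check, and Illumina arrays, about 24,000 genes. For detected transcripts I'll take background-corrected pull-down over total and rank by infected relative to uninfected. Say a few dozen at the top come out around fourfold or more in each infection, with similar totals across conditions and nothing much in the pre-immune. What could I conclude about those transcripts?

With 24,000 genes and a ratio built from four measurements, I'd expect some fourfold values by chance in any one experiment, particularly near background. But noise would have to pick the same detected transcripts in three independent infections. Even if 1% reached that level randomly each time, you'd expect only roughly 0.02 genes to do it in all three. A probe that consistently reads high or low won't explain it either, since the same probe measures pull-down and total in both conditions, so its bias largely cancels. Similar totals show that a shifting denominator isn't driving the ranking, and the quiet pre-immune samples argue against RNA simply sticking to the beads.

So you could conclude that those transcripts are reproducibly more associated with Ago2 complexes on day three of infection, making them strong candidate targets of microRNAs active in infected cells, whether viral or host. I'd take that list forward to HCMV seed matching, then use 3′ UTR reporters or microRNA deletion viruses to assign individual pairs.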